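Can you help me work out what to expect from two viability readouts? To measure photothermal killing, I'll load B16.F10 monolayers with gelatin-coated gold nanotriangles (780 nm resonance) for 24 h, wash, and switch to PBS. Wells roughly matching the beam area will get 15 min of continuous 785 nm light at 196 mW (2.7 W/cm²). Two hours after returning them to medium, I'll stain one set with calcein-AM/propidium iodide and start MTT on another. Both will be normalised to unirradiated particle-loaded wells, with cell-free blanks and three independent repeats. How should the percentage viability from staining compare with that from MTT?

I would begin with what each assay detects. Calcein reports esterase activity within an intact membrane, and propidium iodide reports membrane failure. MTT reports the total reducing activity of the well. Cells killed outright register in both, but heat-injured cells can lose reducing activity while still excluding propidium iodide at two hours. Detached cells also lower MTT while vanishing from a live/dead ratio, so I would count live cells per area. Your beam is only about 3 mm across, but matching the wells to it avoids comparing a killed spot with a mostly unlit well.

What would I see if the particles produced no heat? Cells and PBS absorb very little at 785 nm, so this power should warm them by only a degree or two, well short of the sustained mid-forties temperatures needed for rapid injury. Both assays should then stay near 100%. A particle-free irradiated well would confirm that, and any laser damage would register in both assays anyway.

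Could gold hide the loss of signal? Cell-associated particles absorb at the formazan wavelength, and cell-free blanks miss that contribution. The gold retained by a washed monolayer should be small beside a healthy formazan signal, though, mattering mainly near complete killing. Loaded cells without MTT would measure it.

I expect the two percentages to fall together and broadly agree, with staining giving similar or somewhat higher viability than MTT. Agreement should be closest when heating causes prompt necrosis, and the gap wider when injury is milder. Neither two-hour value is final survival, since injured cells may later die or recover.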